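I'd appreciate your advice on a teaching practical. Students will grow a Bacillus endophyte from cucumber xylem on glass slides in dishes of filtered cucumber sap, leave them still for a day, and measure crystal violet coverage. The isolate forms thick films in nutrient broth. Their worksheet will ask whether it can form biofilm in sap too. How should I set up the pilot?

Stained coverage depends on the surface as well as the liquid, so bare slides in sap can give a false negative. If your pilot stains poorly, compare plain slides with slides coated in carboxymethyl cellulose–dopamine, both in sap. Subtract matching cell-free blanks to remove background dye.

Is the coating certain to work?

No. It increases coverage about sixfold for one Ralstonia strain in tomato sap, but isn't established for Bacillus or cucumber. Give the class coated slides if your corrected coverage rises. Otherwise, explore nutrients, timing and flow first.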